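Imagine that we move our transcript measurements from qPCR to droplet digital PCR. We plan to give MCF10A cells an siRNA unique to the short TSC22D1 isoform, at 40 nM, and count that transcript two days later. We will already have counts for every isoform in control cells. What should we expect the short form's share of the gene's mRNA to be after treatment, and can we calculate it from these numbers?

You may be tempted to put the new short-form count beside the old counts for everything else. But in these cells, silencing one TSC22D1 isoform with an siRNA can lift or depress the others, for reasons nobody has established. That change is in the RNA before you make a single droplet. However precisely you count the target, you cannot recover a sibling you never assayed.

Expect the short form's share to fall in most cases, since siblings nearly always move less than the target. To learn how far, you need the treated short-form count divided by the sum of all isoform counts from that same treated sample. Borrow the control counts, and you overstate the share when siblings rise and understate it when they fall.

So run a droplet assay for each expressed isoform and one for a common region. Do this for at least two siRNAs given separately, with non-targeting and mock wells, across three independent transfections with technical triplicates. Calculate the share separately for each siRNA, and call the mRNA knockdown selective only where the siblings stay inside the controls' variation.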